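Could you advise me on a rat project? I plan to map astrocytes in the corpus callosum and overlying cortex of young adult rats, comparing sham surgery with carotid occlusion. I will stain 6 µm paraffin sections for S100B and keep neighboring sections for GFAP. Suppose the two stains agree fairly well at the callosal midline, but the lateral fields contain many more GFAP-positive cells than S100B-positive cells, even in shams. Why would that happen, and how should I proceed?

Count the lateral fields with GFAP, and report the result as GFAP-positive cells, since GFAP's own coverage there is not established. In thin paraffin sections of young adult mouse brain, S100B can miss a third or more of GFAP-positive cells in the lateral corpus callosum while labeling nearly all of them at the midline. Your rats may share that gap, but you need to check.

The reason is unsettled even in mice. The cells could be a distinct subpopulation, their S100B could be too faint to detect, or GFAP processes lying against other cells' nuclei could be scored as astrocytes. I would proceed as follows.

1. Fix the sampling positions, and keep midline and lateral counts separate.
2. Co-stain sections from about three rats per group for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. Neighboring sections cannot reliably show which individual cells carry both markers.
3. Take z-stacks with identical settings. Working blind, count the confirmed astrocyte cell bodies that lack S100B, using the midline as a positive control.
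4. Check for S100B-labeled oligodendrocytes. The first remedy to try is a co-stain with a broad oligodendroglial marker or a second astrocyte marker. Excluding them will not recover unlabeled astrocytes.
5. Use S100B or ALDH1L1 for the cortex, because healthy protoplasmic astrocytes often lack detectable GFAP. In mice, ALDH1L1 is weak in healthy gray matter, and you should not assume that it recovers the lateral cells.

Do not scale your counts by the mouse figure, which could change with the antibody or preparation. If the gap appears only in two-dimensional scoring, correct the scoring and keep S100B. Keep it also if it misses few astrocytes in both groups. If it misses many, or the share differs between sham and occluded rats, stay with GFAP or a combination with better local coverage.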